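A comparison misleads when its reference moves in a way that the analyst has not allowed for. Peroxide sensors in leaves, for instance, are zeroed with a reducing agent. In plants with altered redox balance, that agent can oxidise the sensor, probably by provoking peroxide production. The raised zero makes oxidation look too low, however many leaves are measured.

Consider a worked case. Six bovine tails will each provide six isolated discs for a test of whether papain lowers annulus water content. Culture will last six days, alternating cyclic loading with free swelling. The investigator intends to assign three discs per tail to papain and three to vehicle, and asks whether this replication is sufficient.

The vehicle group supplies the zero here, and it too can rise. Its outer annulus may swell in medium while treated tissue remains near native hydration. More replicates would then only sharpen a difference wrongly labelled dehydration. Because laboratories report mixed results, the swelling must be checked locally.

A better allocation is two discs per tail, at random, to each of day 0, vehicle and papain, with day 0 sampled before culture. A fresh-versus-vehicle pilot should determine whether six tails suffice. For each region, estimate vehicle minus day 0, papain minus day 0, and papain minus vehicle, accounting for animal and adjusting the intervals for multiple comparisons. Size the experiment for papain minus day 0, since that contrast establishes whether water was lost.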